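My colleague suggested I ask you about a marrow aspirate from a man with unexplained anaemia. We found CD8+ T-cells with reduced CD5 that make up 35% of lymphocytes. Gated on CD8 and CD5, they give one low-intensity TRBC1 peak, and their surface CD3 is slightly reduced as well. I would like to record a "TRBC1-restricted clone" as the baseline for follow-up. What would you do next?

The customary reading treats a low TRBC1 peak as a clone weakly expressing TRBC1, but that signal is unreliable. Single staining often gives dim subsets in benign samples, and true neoplasms that look TRBC1-dim are frequently TRBC2-restricted. Your independent CD5 gate makes the single peak suggestive, though this is a qualitative judgement and cannot tell you the isoform. I would proceed as follows.

1. Describe an atypical population whose clonality remains indeterminate, and remove "TRBC1-restricted".
2. Restain with antibodies to both TRBC1 and TRBC2 in one tube. Keep your gate, exclude γδ cells and gather no fewer than 200 events.
3. Repeat the staining cytoplasmically, since surface CD3 is reduced.
4. Confirm that his normal T-cells resolve into two groups, then calculate the suspect population's TRBC2:TRBC1 event ratio. Above 5.7 indicates TRBC2 restriction, and below 0.18 indicates TRBC1 restriction. Check these boundaries against local controls. If neither isoform is present, report aberrant loss.

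Only then set the baseline. Whether a confirmed clone explains his anaemia depends on its phenotype and the clinical picture.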